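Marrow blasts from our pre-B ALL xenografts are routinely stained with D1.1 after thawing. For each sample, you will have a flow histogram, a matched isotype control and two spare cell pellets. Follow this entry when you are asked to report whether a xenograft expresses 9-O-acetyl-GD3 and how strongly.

1. Report the histogram as D1.1 binding, because antibodies against this ganglioside also recognize numerous pre-B ALL proteins.

2. Lyse one pellet and immunoblot with D1.1, since 9-O-acetyl sialic acid on proteins can remain intact through SDS-PAGE and transfer.

3. Record every band, because samples may differ. Expect one around 100 kDa, ascribed to sialylated nucleolin, and another around 75 kDa.

4. Extract lipids from the second pellet without alkali and measure the ganglioside by mass spectrometry, because staining may overstate it by an unknown amount.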